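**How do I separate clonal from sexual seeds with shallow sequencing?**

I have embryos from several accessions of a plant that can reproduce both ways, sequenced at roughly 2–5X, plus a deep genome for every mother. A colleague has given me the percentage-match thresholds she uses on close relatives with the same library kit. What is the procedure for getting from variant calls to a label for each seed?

Background mismatch at low coverage can depend strongly on genotype, so some mothers fail a relative's threshold even when tested with their own DNA. Their clones and selfed offspring then look outcrossed. The appropriate homozygous threshold can be over ten points lower despite equal ploidy, depth and kit. The cause and frequency are unknown and the evidence is thin, so measure your own baselines.

1. Most importantly, run one to three replicate libraries per mother at embryo depth, processed like the embryos. Add known clones and sexual controls. Downsampling cannot reproduce differences between libraries.

2. Filter to confident biallelic SNPs with at least 10–12 reads, keeping one per kilobase. Score maternal homozygous and heterozygous sites separately, requiring 50 or more of each.

3. Graph the replicates mother by mother. Pool those that agree and model low groups separately. Embryos level with their mother's replicates give no evidence of foreign alleles. Withhold labels from any wholly failing family until its replicates exist.

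4. Fit thresholds by fifth-percentile quantile regression on the replicates and known clones, testing depth and control type as predictors.

5. Where a group lacks known clones, subtract an allowance from its heterozygous threshold. This equals the fifth percentile of ordinary replicates minus that of known clones.

6. Combine the scores. Two passes suggest a clone, or possibly a selfed unreduced egg. Two failures suggest outcrossing. A heterozygous failure alone suggests selfing, while a homozygous failure alone suggests an outcrossed unreduced egg or a genetically similar mate.

7. Compare odd families and marginal seeds with flow cytometric embryo-to-endosperm ratios, preferably from the same harvest. Expect each threshold to reject about 5% of real clones, and be aware that recalibration may still miss clones in unusual families.

If your species is inbred, you may need more depth to obtain enough informative sites.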